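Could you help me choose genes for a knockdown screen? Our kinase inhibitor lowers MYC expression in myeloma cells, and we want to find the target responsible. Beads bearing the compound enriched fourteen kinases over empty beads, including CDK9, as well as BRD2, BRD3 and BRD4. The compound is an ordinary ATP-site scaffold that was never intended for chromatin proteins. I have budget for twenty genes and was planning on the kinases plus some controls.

Spend three of those places on BRD2, BRD3 and BRD4. A kinase-only screen assumes they were passengers, and it could miss your mechanism, since BET inhibition can itself lower MYC.

Count them as putative direct binders for now. Unrelated kinase ligands, from VI16743 to LY294002, pull down the same trio, and an ATP-site scaffold can enter bromodomains without any evident acetyl-lysine mimic. CDK9 might account for BRD4, but it explains BRD2 and BRD3 poorly because they lack the motif that recruits it.

Before ordering, repeat the pulldown with a BET inhibitor titration and, separately, a selective CDK9 inhibitor titration. Prioritize proteins that the BET inhibitor releases and that remain bound after CDK9 has gone. Demote any that leave in parallel with CDK9 in its titration.

Then rank the candidates by affinity. Obtain EC50 values with your free compound, and do a second pulldown on the vehicle flow-through. Apparent Kd equals EC50 times second-pulldown intensity divided by first-pulldown intensity. Binding only nominates a candidate, so your knockdowns must still test the connection to MYC.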